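What connects a protein stuck inside a cell with a larva that won't leave its dinner?

Hedgehog protein uses up cholesterol as it cuts itself into its mature form. Cultured fly cells depend on their medium for cholesterol, so heavy expression can outrun the supply. Precursor builds up inside them, and is easily mistaken for mature protein held on the membrane.

Fly larvae abandon yeast contaminated with Erwinia bacteria on nutrient agar, yet remain on plain agar. Yeast paste alone probably cannot restart the bacterial metabolism that makes repellents. The observer wrongly concludes that the larvae don't care.

In each, an apparent biological property depends on what the experimenter provided.

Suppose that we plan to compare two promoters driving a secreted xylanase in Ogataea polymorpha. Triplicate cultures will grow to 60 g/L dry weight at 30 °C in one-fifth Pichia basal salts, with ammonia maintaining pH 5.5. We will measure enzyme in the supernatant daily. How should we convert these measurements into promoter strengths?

The calculation assumes that a pared-down medium keeps up with production. Where it doesn't, output reports on provisions as much as on capacity.

| Part | Fly cells | Larval assay | Fermentation |
|---|---|---|---|
| Seems sufficient | Complete medium | Yeast paste | Ammonia on demand |
| May run short | Cholesterol | Fresh nutrients | Ammonium reserve |
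| False conclusion | Membrane retention | Indifference | Weak promoter |

The match is imperfect, because this loss may be irreversible. In the related yeast Pichia, one-fifth salts permit sudden, total proteolysis of secreted product, probably through nitrogen starvation. A daily measurement can arrive after everything has gone, leaving nothing to correct mathematically.

Treat that as a suspicion for Ogataea. Add about 5 g/L ammonium chloride from the beginning, while keeping ammonia control. First compare supplemented and unsupplemented pilots, checking ammonium and reducing gels every few hours. A band that rises and disappears would indicate degradation. Then compare the promoters by production per unit biomass, using only intervals with ample ammonium and intact enzyme.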